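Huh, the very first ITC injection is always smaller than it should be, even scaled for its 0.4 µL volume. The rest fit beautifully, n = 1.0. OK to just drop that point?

Yes, drop it. A low first injection is normal, and discarding it is standard practice. That's why the method starts with a small 0.4 µL shot: it absorbs the error while using very little of the titration.

The syringe simply delivers less than its nominal volume the first time. Some titrant diffuses out of the tip during equilibration, and any slack in the plunger drive is taken up on the first movement. A shortfall of a fraction of a microlitre is a large share of 0.4 µL, so the heat still looks low after scaling.

Exclude the point from the fit, but leave the injection in the volume record, because the software needs it to calculate the concentrations for later points. The missing titrant is too little to matter. Many analysis packages exclude the first point automatically, so check before removing one, and treat your control titration the same way. For the methods section, "An initial 0.4 µL injection was excluded from the analysis" is enough.

If the second injection ever comes out low as well, check for air at the syringe tip and move the plunger down slightly after filling, before inserting the syringe, to take up the slack. With the rest fitting well and n = 1.0, there's no reason to repeat this run.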